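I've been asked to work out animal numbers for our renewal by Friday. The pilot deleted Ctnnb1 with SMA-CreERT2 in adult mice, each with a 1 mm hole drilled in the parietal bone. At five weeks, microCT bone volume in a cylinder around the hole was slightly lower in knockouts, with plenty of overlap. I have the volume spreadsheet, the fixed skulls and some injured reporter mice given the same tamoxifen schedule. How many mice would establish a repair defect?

Roughly 60% of new bone in these defects forms on the dural surface, which SMA-CreERT2 barely reaches. Even halving the rest removes only about 20% of new bone. If old bone makes up 70% of the measured volume, that becomes 6%. Powering on this spreadsheet would mean budgeting for a heavily diluted effect.

So I need the right endpoint first. I'll confirm the labeled sites in the reporters, then decalcify the pilot skulls and stain central sagittal sections with H&E, keeping at least 0.5 mm of flanking bone. Using cement lines and collagen alignment to exclude old bone, I'll trace new bone separately on the outer surface, at the leading edge and on the dural surface, averaging each per mouse.

The renewal will name outer and edge areas as primary, assuming the labeling agrees, with dural area as an internal comparison. For 80% power at a two-sided 5% level, each group needs roughly 16 × (SD/difference)² mice, using that compartment's SD and the smallest loss worth detecting. Pilot SDs are shaky, so I'll try larger values too.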